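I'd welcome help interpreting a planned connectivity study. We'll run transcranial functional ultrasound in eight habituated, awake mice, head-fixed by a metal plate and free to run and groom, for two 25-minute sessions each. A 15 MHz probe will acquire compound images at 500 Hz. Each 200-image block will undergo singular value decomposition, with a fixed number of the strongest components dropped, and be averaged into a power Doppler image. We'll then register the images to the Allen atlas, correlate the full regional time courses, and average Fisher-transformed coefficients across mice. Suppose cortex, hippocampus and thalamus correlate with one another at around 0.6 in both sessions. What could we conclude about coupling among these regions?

Let's start with what the filter needs. Singular value decomposition separates tissue from blood when tissue echoes are strong, slow and coherent enough to fit into a few components. That works well in an anaesthetised animal with a cranial window. Here the skull weakens an already faint blood signal, and our mice run and groom. The plate holds the skull, but the brain can still shift, and jaw and neck muscles move nearby.

How much movement would matter? At 15 MHz our wavelength is about 100 micrometres. A shift of roughly 20 micrometres in 20 milliseconds is 1 millimetre per second, which overlaps small-vessel blood velocities. Such jerks spread tissue energy into extra components, while our cutoff stays fixed. With tissue power roughly a hundred to ten thousand times that of blood, a leak of a percent or less can rival our signal, brightening much of the image in that 0.4-second block.

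We then correlate the full time courses, bursts included. If a shared artefact has just 1.5 times the variance of each region's own signal, independent regions will correlate at 1.5 divided by 2.5, or 0.6. Occasional large bursts can easily supply that. Habituated mice still move in both sessions, so the artefact will reproduce too. Running and arousal also cause real, widespread blood volume changes, which could add correlation without any specific communication among these regions.

So we could not conclude that the regions are coupled, and the likeliest reading of a uniform 0.6 is substantial inflation by motion. We should record movement, flag blocks using tissue velocity and signal outside the brain, remove those blocks and their neighbours, and recompute on sustained quiet periods, ideally with an adaptive cutoff. We would expect the blanket correlation to fall. Anatomically specific structure that survives, such as stronger correlation between matching left and right regions, would be credible connectivity.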